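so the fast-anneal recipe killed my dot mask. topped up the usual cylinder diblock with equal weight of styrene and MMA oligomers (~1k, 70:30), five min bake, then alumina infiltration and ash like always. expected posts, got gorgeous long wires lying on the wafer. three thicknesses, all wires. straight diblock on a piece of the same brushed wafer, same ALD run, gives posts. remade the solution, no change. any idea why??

Your cylinders have most likely lain down because the brush isn't neutral for the blend, even at the same 70:30 composition. The probable reason is that chain ends favour a hard wall, so very short chains gather at the substrate. Lying cylinders let the PS matrix and its plentiful oligomer cover a styrene-rich brush, which outweighs shutting out the scarcer MMA oligomer. Your control clears the ALD, but only proves the brush suits the straight diblock. Wires at three thicknesses argue against a thickness mismatch.

For the next run, cut the blend with diblock solution to give 10, 20 and 30% oligomer by solids, and keep the highest loading that gives posts, though expect little speed gain below about 20%. If you need the full 50%, screen brushes about 5 and 10 points either side of your current styrene fraction, starting with less styrene.

If every brush gives wires, suspect the top surface, where styrene oligomer can favour lying cylinders. Try a few bakes between 200 and 240 °C, since PS and PMMA surface energies converge when hotter. Check thickness before and after, though: 1k material can evaporate, and losing mostly styrene could push you towards lamellae. A cleaved, infiltrated thick film will distinguish stacked rods from lamellar walls.

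If you need the mask now, use the straight diblock with a longer bake. When you do get blend posts, remeasure pitch and diameter before etching, because oligomers change both.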